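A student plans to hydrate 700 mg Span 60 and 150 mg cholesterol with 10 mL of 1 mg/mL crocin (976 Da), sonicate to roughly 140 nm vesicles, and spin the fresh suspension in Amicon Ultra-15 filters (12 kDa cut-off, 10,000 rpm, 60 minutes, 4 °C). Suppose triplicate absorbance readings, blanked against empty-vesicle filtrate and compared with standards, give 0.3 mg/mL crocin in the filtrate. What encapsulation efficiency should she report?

Centrifugal ultrafiltration separates free solute from vesicles by size. Crocin, at 976 Da, passes through a 12 kDa membrane with the water, whereas 140 nm vesicles are far too large and stay behind with their cargo. The filtrate therefore samples the unencapsulated crocin, and the encapsulated amount is obtained by difference.

The point to consider is whether the filter itself holds back free crocin, since that would be counted as encapsulation. Crocin is water-soluble and less than a tenth of the nominal cut-off, and the regenerated cellulose membrane is low-binding. With milligrams of crocin present, adsorption on the microgram scale would barely move the result. Blanking against empty-vesicle filtrate also accounts for absorbance from any carrier material that passes through.

The total crocin added is 10 mL × 1 mg/mL, or 10 mg. Following the usual convention of applying the filtrate concentration to the full hydration volume, free crocin is 10 mL × 0.3 mg/mL, or 3 mg. The amount associated with the vesicles is then 7 mg, and the efficiency is (10 − 3)/10 × 100.

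She should report an encapsulation efficiency of about 70%, with the standard deviation from her triplicate readings. Her methods should state that it was determined indirectly by ultrafiltration on that volume basis, and that it includes crocin associated with the bilayer as well as crocin in the aqueous core.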